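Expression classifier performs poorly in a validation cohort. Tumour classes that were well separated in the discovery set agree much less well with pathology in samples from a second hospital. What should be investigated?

The likeliest cause is a technical or normalisation difference between hospitals. Start with a PCA of both cohorts, coloured by site, class and RNA quality, and a confusion matrix.

1. Check processing first. Separation by site, or errors running towards one class, suggests differences in fixation, platform or scaling. Confirm that gene identifiers match, reprocess identically, and correct batches without using validation labels.
2. Compare case mix. Different class proportions distort gene centring, so try a matched subset or a fixed reference from the same platform.
3. Test for overfitting. Genes selected using all discovery samples give flattering separation. Repeat selection and tuning within nested cross-validation, and simplify the model if accuracy collapses.
4. Review the pathology. Confident but discordant calls may reflect different staining or scoring criteria. Have discordant and some concordant cases reread blind.
5. Examine sample quality. If errors track low tumour content or degraded RNA, macrodissect or re-extract, and set acceptance thresholds.

If the cause remains unclear, run 10 to 20 of the same tumours through both laboratories to separate technical from population differences. The fallback is to retrain across both sites, perhaps with a rank-based classifier, and validate on a third, untouched cohort.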